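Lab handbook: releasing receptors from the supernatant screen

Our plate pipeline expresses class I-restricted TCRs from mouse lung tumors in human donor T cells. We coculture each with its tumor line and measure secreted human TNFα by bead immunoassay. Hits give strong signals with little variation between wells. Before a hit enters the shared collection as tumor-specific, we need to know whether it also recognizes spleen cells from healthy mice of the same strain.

Move this stage to the flow cytometer and use the degranulation marker CD107a as the primary readout. **Never release a receptor on negative TNFα alone.** Self-reactive cells can degranulate clearly while making almost no cytokine, probably because normal targets present less antigen and degranulation needs less stimulation.

1. Coexpress mouse CD8α and CD8β, because human CD8 works poorly with mouse MHC.
2. Plate every hit and several irrelevant TCRs with medium, tumor, fresh splenocytes and cultured splenocytes. Culture may bring out self-antigens, although that mechanism is unproven. Dye-label the splenocytes so they can be excluded later.
3. Titrate a known peptide onto splenocytes with its matching TCR. This locates each marker's detection limit, which a saturating dose cannot do.
4. Add fluorescent anti-human CD107a as the cells are mixed, because surface exposure is brief.
5. Add brefeldin A and monensin after one hour to retain cytokine and protect the internalized antibody's signal.
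6. At five hours, stain for viability, human CD8, mouse CD8, mouse TCRβ and intracellular human TNFα. Gate on live, dye-negative human cells carrying the introduced TCR and coreceptor, so other cells do not dilute the response.
7. For each marker, subtract the higher of two backgrounds: that TCR in medium, or irrelevant TCRs on matched targets. Record self-reactivity when either marker's excess is reproducibly above three standard deviations of the negative controls. CD107a alone counts. Do not reuse TNFα fold-change cutoffs, because the backgrounds differ.
8. Block or delete MHC class I to confirm that weak positives depend on it.
9. Release a receptor as provisionally tumor-specific only if both markers are negative on normal cells and the controls work.

Support for the readout gap comes from few receptors, so keep both measurements to see how often ours disagree. Passing says nothing about other tissues, and failing does not prove toxicity in animals.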